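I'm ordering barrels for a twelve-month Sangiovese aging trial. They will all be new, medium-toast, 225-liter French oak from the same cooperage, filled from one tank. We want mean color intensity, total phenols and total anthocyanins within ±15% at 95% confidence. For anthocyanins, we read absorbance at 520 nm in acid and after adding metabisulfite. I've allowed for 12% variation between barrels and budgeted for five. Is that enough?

Five will cover color and phenols, whose coefficients of variation (CVs) are typically about 3%. For your anthocyanin assay, plan on 30–50%. As pigment polymerizes, subtracting the sulfite-resistant portion leaves a small number that swings widely, even among matched barrels.

Use n = (t × CV/15)², taking t at n − 1 degrees of freedom and rounding up. A working CV of 37% calls for about 26 barrels. Your five would deliver roughly ±46%, and additional lab replicates would scarcely narrow that.

Hold off on enlarging the order or cutting anthocyanins, though. Find similar year-old wine and test each barrel by your procedure alongside liquid chromatography or the pH-differential assay. In other wines, those can come in at 3–10%. The reason is unknown, and both the high and low ranges rest on little evidence, so your own comparison should decide.

If you get 10% or less, keep your five barrels and use that assay. Otherwise, buy the calculated number or accept a wider interval. At the end, recompute the CV from individual barrel means and report the precision you reached.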